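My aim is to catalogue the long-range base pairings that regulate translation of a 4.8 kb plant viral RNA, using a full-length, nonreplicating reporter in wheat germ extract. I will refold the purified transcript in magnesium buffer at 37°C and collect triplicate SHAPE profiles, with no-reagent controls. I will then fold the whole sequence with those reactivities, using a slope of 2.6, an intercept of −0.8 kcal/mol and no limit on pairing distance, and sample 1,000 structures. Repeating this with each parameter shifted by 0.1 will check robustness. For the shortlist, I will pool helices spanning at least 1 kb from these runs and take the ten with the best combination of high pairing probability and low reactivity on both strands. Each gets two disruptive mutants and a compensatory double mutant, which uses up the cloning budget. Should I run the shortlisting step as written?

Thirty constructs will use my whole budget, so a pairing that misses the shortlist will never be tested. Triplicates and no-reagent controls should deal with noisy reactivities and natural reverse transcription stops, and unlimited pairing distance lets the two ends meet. Those measures give me a good picture of purified RNA in buffer, but must a regulatory pairing be closed in that sample? One that forms briefly, or needs the extract's proteins, could be open or paired elsewhere. My energy term, 2.6 × ln(reactivity + 1) − 0.8, becomes a penalty above a reactivity of about 0.36, so the folding would disfavour an open contact, and my ranking would then count its reactivity against it again. Sampling and shifts of 0.1 reuse the same data, so they could all agree on the same omission.

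I cannot tell how many pairings this would hide, but I need a source of candidates that does not depend on those profiles. I will therefore change the shortlisting and also fold and sample the full sequence without SHAPE. I will take four helices shared by both folds, three unique to the SHAPE fold and three unique to the unrestrained fold, a split that is only a judgment. Within each class I will rank by pairing probability, without demoting reactive strands. Compensatory rescue in the extract will decide which ones function, and I will not treat absence from both folds as excluding a pairing.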